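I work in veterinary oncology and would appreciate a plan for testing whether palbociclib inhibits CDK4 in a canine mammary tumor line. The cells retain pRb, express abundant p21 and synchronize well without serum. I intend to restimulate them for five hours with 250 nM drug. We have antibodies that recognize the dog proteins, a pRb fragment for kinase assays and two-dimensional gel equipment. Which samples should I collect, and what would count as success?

Most people would precipitate cyclin D1 and look for less kinase activity and less activating phosphorylation. Both can stay unchanged while the drug is working. The reversible inhibitor should wash off the beads, and treatment apparently leaves active CDK4 in complexes without p21, which a cyclin antibody still recovers. Finding mostly p21-bound complexes in untreated cells does not protect you from this.

First, run a DNA-labeling time course to check that five hours falls within G1 in your line. Titrate palbociclib at that time and blot whole lysates for total pRb and the site corresponding to human T826. A clear fall in the ratio of phosphorylated to total pRb is your criterion for success.

Next, collect cultures treated with vehicle, the chosen dose, or roscovitine throughout stimulation. In p21-expressing cells, roscovitine should reduce cyclin-bound T172 phosphorylation, showing that your assay can detect a loss.

Divide every lysate three ways for cyclin D1, cyclin D3 and p21 precipitations. Measure activity, CDK4, cyclin and p21 in each. On two-dimensional gels, divide the most acidic CDK4 form, which carries the T172 phosphate, by total CDK4. Calculate activity per recovered CDK4 as well, and report the amounts recovered so that movement between complexes remains visible.

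Expect palbociclib to reduce both measures in the p21 precipitate while sparing the cyclin precipitates. If cellular phospho-pRb is down, that is compatible with effective inhibition and gives no reason to increase the dose. The p21 result is only supportive, since blocking CDK2 or CDK7 can also produce it.

Finally, deplete p21 from treated lysate and precipitate cyclin D1 from what remains. The active kinase should still be there. Do include this check, because the pattern comes from qualitative blots of one human line and may differ in dog cells. That drug binding weakens p21 association remains a hypothesis.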